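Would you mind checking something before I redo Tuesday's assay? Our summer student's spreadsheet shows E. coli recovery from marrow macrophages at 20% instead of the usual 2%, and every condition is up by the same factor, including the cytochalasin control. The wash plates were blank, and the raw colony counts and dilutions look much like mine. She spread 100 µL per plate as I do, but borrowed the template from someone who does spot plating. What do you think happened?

My best bet is that the template still assumes a 10 µL spot. CFU per mL is the colony count multiplied by the dilution factor and divided by the volume plated, so dividing by 0.01 mL instead of 0.1 mL makes every result exactly ten times too high. That would turn your usual 2% into 20% and lift the cytochalasin control along with everything else. Her normal raw counts and blank wash plates suggest the assay itself was fine.

Look for the plated volume in the formula, where it may be hidden as a multiplication by 100 instead of 10. Check the inoculum calculation too, because the same error in both would cancel out of the percentage. For this explanation to hold, the input must have been calculated separately, estimated from OD or typed in.

The quickest test is to work one well through by hand, from colonies to percent recovery, or paste one of your old runs into her sheet and see whether it comes out at 20%. If the plated volume is right, check the lysate volume, whether the dilution labels are off by one step, and whether the inoculum has lost a zero.

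If the hand calculation gives about 2%, correct the sheet and keep Tuesday's data, with no need to repeat the assay. I'd give the plated volume its own labelled cell and recheck anything else she has analysed with that template.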